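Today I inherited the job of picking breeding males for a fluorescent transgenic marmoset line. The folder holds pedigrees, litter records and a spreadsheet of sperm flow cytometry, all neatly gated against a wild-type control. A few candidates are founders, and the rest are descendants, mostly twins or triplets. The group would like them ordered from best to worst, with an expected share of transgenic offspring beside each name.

The twins and triplets catch my eye. Marmoset fetuses trade blood stem cells, and a male who never inherited the transgene can look positive if his littermate did. Even his sperm can glow, enough to put him above a founder who really transmits. Sorting this spreadsheet could tie up a female for months with a non-carrier.

Would a stricter threshold help? I have no basis for one. Little evidence exists on these false positives, and the idea that sibling immune cells deposit protein on sperm is unproven. Besides, the entire peak tends to slide, and true carriers share protein among spermatids, so the percentage doesn't count sperm containing the gene. I need DNA.

First I'll mark everyone with a transgenic or untested littermate as unconfirmed. Blood and raw skin could hand me the sibling's genotype, so I'll grow fibroblasts from skin, take them through a freeze and thaw, and give them at least five more days in culture. Then I'll amplify the transgene and a host gene. To see whether the blood cells have gone, I'll treat skin from females born with brothers identically and look for loss of SRY.

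Next comes PCR on every candidate's sperm, with known positives and negatives. Two positive tissues put a male on my shortlist. Two negatives mean I expect nothing from him, however bright his sample. If a band is faint or the tissues disagree, I'll purify the sperm and repeat, since semen can carry immune cells.

Only then can I supply numbers. For n inherited, unlinked, hemizygous insertions, I'll enter 1 − 0.5^n, which is one half for a single insertion. Mosaic founders need test breeding. I'll check the forecasts against the infants' depleted fibroblasts, and look separately for expression in the tissue we study, because carriers may not fluoresce there.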